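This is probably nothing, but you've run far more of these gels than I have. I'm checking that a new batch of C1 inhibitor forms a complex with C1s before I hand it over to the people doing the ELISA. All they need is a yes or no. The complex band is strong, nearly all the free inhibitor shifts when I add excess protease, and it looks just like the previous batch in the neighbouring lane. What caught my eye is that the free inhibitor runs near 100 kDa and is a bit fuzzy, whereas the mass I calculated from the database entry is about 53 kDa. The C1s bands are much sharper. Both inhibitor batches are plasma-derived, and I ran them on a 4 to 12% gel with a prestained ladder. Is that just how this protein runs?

Yes, that is just how C1 inhibitor runs, and you can tell the ELISA group that the batch forms a complex with C1s. Plasma-derived material normally appears at around 100 kDa on SDS gels.

The 53 kDa you calculated is the polypeptide alone. The plasma protein carries a great deal of N-linked and O-linked carbohydrate, much of it on the extended N-terminal region, which brings its true mass to somewhere in the 70s of kDa. It looks larger still on a gel because the sugars add bulk without binding SDS as polypeptide does. Those sugars also vary from molecule to molecule, which makes the band fuzzy. C1s has far less carbohydrate, so its bands are sharper. Prestained ladders are only approximate, so a small difference from a quoted size means little.

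The result that matters is the one you already have. A strong complex that survives SDS shows that the inhibitor has trapped the protease covalently, and the near-complete shift with excess C1s shows that most of it is functional. A little unshifted material is common, since some inhibitor can be cleaved or inactive. Matching the previous batch in the neighbouring lane is just the comparison you want.

I wouldn't run anything else. Save the gel image with both lot numbers, and send a note such as, "The new batch forms an SDS-stable complex with C1s, comparable to the previous batch. Free inhibitor runs near 100 kDa, as expected for the glycosylated protein." That will spare the next person the same puzzle.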